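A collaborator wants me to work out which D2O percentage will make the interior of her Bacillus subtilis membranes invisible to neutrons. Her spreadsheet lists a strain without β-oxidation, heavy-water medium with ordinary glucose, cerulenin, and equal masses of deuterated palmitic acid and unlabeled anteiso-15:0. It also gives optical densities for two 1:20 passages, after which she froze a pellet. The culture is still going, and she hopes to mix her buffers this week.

A passage record limits how much old lipid was inherited, but it says nothing about how much the cells have made since. Her two passages give 0.25% only under a perfect, instant block. Clearance and adaptation can take five to eight, so a buffer calculated from her feed could miss the match. That range is weakly established, and I need measurements from her own culture.

First I will ask whether this bottle of cerulenin was titrated. If not, we will start near 50 µg/mL and find a dose that arrests growth unless fatty acids are present, always adding it fresh at inoculation. I will also confirm that she stepped the cells into heavy water and uses 8 mg/L of each acid with 10 g/L fatty-acid-free serum albumin.

Next she should carry on diluting 1:20 at an OD600 of 0.8–1.0, each time with a side flask containing the drug without fatty acids. If that flask grows, the block is broken. If it stays clear, a trickle of synthesis remains possible.

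Above all, I want GC/MS of methyl esters from every passage. I will watch the iso-branched species and anteiso-17:0, and use the mass spectra to distinguish partly deuterated, cell-made chains from both supplied acids. She can harvest once native chains are too scarce to shift the match beyond her tolerance. If they stall, we revisit the cerulenin.

Then I will measure the harvest itself, since equal feeding does not ensure equal incorporation. The chains' scattering length density is Σ(x·b)/Σ(x·v), where x is each chain's measured mole fraction, b is its scattering length given its labeling, and v is its volume. Calling this ρ, the matching D2O volume fraction is (ρ − ρH2O)/(ρD2O − ρH2O).

Unless we analyze her frozen pellet, I can describe it only as a second-passage sample that may retain unknown amounts of native chains. I will not call it 99.75% replaced.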